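A strong band on a gel can come from reactor liquid that gives almost no peptide peak by chromatography. The gel sample is heated in detergent, while the other is merely acidified. The bacteria's product probably sits inside membrane vesicles that acid fails to open.

Similarly, a chemical directed at the inner face of a cell's transporter may block only part of its binding activity. Adding sufficient detergent completes the inhibition by letting the chemical through. Both measurements run low when an enclosure apparently separates the procedure from its target.

**Practice problem**

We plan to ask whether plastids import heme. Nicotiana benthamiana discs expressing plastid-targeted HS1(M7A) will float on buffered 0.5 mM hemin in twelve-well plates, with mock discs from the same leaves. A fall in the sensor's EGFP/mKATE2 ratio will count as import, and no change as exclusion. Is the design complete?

**Working**

The probe must cross other boundaries before the one under study. A holdup at any of them gives the same negative result.

| Case | Agent | Obstacle | False conclusion |
|---|---|---|---|
| Reactor | Acid | Probably vesicles | Little product |
| Transporter | Modifier | Cell membrane | Weak effect |
| Leaf | Hemin | Probably tissue or cell surfaces | No plastid import |

Bathing discs in hemin can fail to shift even a cytosolic sensor, probably because little enters. This varies between laboratories and needs checking. Detergent solves the first two cases but is untested here.

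**Revised plan**

Add cytosolic sensor discs, and confirm both sensors through the plant's own pathway. Expect lower ratios after 24 hours in darkness with 0.5–2 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, and higher ratios after 24 hours with 125–500 µM gabaculine. These treatments establish responsiveness only. Interpret import once your hemin delivery method lowers the cytosolic ratio against a matched vehicle.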